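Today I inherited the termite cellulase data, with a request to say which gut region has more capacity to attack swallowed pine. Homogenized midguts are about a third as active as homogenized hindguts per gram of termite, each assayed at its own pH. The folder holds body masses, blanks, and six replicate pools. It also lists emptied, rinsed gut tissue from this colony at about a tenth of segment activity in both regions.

Can I trust homogenates for this? They mislead when one region keeps much more of its enzyme in the wall, where solid food probably cannot reach it. Here the tissue accounts for about a tenth in both regions, so about nine tenths of each total lies with the wood. Discounting the walls would leave the ratio essentially unchanged.

I will use the homogenate values as they are, compare regions within each pool, and report the ratio with its uncertainty. The hindgut has roughly three times the midgut's capacity in this assay.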